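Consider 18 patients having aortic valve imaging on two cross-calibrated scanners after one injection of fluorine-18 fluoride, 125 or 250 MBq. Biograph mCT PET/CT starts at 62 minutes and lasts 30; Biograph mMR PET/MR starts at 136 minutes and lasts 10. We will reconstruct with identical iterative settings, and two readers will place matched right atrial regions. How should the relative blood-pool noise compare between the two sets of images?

Let's start with where matched reconstruction gives a fair noise comparison: a phantom whose activity stays put, scanned for equivalent numbers of decays. Cross-calibration makes the mean concentrations agree, but noise depends on counts. Does atrial blood give us comparable counts?

Our scan midpoints are 77 and 141 minutes. With a 110-minute half-life, we retain about 67% of the activity, and we collect for a third as long, leaving 22% of the decays. Fluoride also leaves blood for bone and urine, perhaps removing another third to half of the atrial signal.

Could the mMR's longer, narrower detector ring compensate? Its sensitivity is roughly 1.5 times higher, which brings us to only a third of the counts before clearance and around a fifth afterwards. Injected dose largely cancels within each patient. Since relative noise scales approximately with the inverse square root of counts, we get a factor of about 1.7 to 2.5.

We should therefore expect the PET/MR blood pool to be roughly twice as noisy, measured as standard deviation over mean, and more so if the mCT uses time of flight. This mostly reflects timing and duration. To compare the scanners themselves, we should trim the mCT list-mode data to equivalent blood-pool decays, or balance scan order with equal durations.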